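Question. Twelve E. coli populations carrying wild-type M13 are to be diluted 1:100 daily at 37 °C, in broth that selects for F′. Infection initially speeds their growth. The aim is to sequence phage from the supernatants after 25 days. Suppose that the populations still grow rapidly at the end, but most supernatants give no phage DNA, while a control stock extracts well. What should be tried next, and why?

Model answer. The design introduces a genetic passenger once and then trusts cell division to preserve it. Any passenger that sometimes misses a daughter cell can dwindle over many generations if those daughters survive, and a trait first associated with it need not disappear when it does.

Here the passenger is M13, and the medium demands only the plasmid encoding its receptor. Phage genomes become fewer in long-infected cells, so the probable explanation is that phage-free daughters have accumulated, though resistance is not excluded. Taking rapid growth as proof of infection would lead to wasted effort concentrating supernatants that may contain nothing.

First spot cell-free filtrates on soft agar seeded with susceptible ancestor. Test negative populations by PCR, since defective or integrated genomes may remain.

Then restart with a different transfer. Unselected M13 can vanish from most lines even when it benefits its host and F′ is retained, but a daily supply of about 1% uninfected cells can keep it going, probably through new infections. Each well should receive 196 µl of medium, 2 µl of the previous culture and 2 µl of a 1:100 dilution of ancestor, grown overnight from frozen stock to a similar density. Give uninfected controls the same addition, and repeat the spot test on all populations every fifth passage, including the last.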